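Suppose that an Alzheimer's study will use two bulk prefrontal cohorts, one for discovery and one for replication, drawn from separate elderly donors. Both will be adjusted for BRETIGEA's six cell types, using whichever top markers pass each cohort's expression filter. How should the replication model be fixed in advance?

Sample overlap, the familiar threat to replication, is excluded by the separate donors. The subtler issue is that identically named variables will be built from different ingredients. Substitution is harmless when indicators follow a common signal. Without one, each selection measures something different.

Here the filters make the selection, and oligodendrocyte progenitors (OPCs) are the vulnerable type. For reasons unknown, their markers correlate at roughly 0.1, while other types reach 0.4–0.8. The two analyses would appear to share an adjustment that they might not, with unmeasured consequences for the gene lists.

The plan should therefore name neurons, astrocytes, microglia, oligodendrocytes and endothelial cells as its default covariates. In each cohort, before testing diagnosis, obtain median pairwise correlations for each type's top 100 markers. Then correlate estimates from 100 random selections of 50 of the top 500, using 25 of 250 for OPCs. Leave out types that are incoherent and unstable, expecting OPCs to be so, and lock the same retained set for both cohorts.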